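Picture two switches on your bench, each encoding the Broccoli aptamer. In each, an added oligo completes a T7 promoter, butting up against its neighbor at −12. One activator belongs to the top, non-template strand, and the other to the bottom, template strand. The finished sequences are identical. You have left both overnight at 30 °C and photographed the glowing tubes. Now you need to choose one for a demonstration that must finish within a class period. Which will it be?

Transcription from a promoter nicked at −12 depends on which strand carries the nick. Break the template strand and it runs almost normally. Break the non-template strand and you should expect to wait about twice as long. That surprises people, since the polymerase reads the template, and the mechanism remains unproven. So choose the bottom-strand activator, leaving the top strand whole. Your photograph cannot settle this, because saturation lets the slow tube catch up. The factor of two is only loosely established, so compare early slopes before class.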